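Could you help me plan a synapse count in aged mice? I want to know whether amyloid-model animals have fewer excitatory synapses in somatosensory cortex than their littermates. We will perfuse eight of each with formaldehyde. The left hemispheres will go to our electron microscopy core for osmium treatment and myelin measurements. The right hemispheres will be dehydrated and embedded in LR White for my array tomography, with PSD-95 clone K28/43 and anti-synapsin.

The standard approach is to stain with K28/43 and read the number of synaptic puncta as the number of excitatory synapses. Its weakness is that it takes the antibody's performance for granted, and that can change with the specimen. This clone gives dense nonspecific labeling in osmium-treated mouse cortex and no specific signal in human autopsy cortex. For either material, I would have you test sibling clones against an independent antibody and a reliable control block.

Your osmium, though, goes only on the left hemispheres. The tissue you will stain is formaldehyde-fixed mouse cortex in LR White, where K28/43 works well. The standard approach is right for you, and I would run it this way.

1. Take blocks from the same region and layers of each right hemisphere, and code them to hide genotype.
2. Collect ribbons of consecutive 70 nm sections.
3. Stain for PSD-95 and synapsin, with both genotypes represented in every batch.
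4. Image the same fields along each ribbon at fixed settings, and register the images into volumes.
5. Exclude any nuclear labeling and lipofuscin. Old animals accumulate plenty of this autofluorescent pigment, and software can mistake it for puncta.
6. Identify PSD-95 objects that sit next to synapsin. Expect real ones usually to continue through two or more sections, and count each object only once.
7. Divide each animal's count by the tissue volume analyzed, which is the usable area summed over sections times the section thickness.
8. Decode the samples and compare genotypes, treating the mouse as the unit of replication.

You have no need to order other clones or spend ribbons on a screen. Go ahead with K28/43 on the right hemispheres.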